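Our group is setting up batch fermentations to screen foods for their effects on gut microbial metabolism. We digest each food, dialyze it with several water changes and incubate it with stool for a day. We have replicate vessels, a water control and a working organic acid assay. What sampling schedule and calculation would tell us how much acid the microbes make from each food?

A food culture can already contain organic acids when incubation begins, even after thorough dialysis. Its final excess over a water control then combines that initial difference with whatever changed afterward. An acid can look produced when its concentration actually fell, so build the screen around changes within each vessel.

1. Take the water control through the same digestion and dialysis as the foods. Save some of every uninoculated preparation, along with medium and inoculum supernatant.
2. Sample all vessels immediately after adding stool. Centrifuge without delay and freeze the supernatants, because the microbes keep working while samples wait. This is the step that matters most.
3. Sample again at about 5, 10 and 16 hours, and finish at 24 hours. Formate and succinate can rise early and then be consumed.
4. Compare each food's starting values with the control's, one acid at a time. Never reuse a baseline from a related product.
5. Calculate ΔC = C(t) − C(0) for every vessel, then take ΔC(food) − ΔC(control) as the food's effect.
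6. Assay the saved materials. Multiply the digest concentration by its fraction of the culture volume and add the contributions of medium and inoculum. The total should agree with your time-zero reading.
7. Present the starting concentrations, the effects and their uncertainty across replicates. Describe the effects as net changes, since production and consumption occur together. Small error bars do not rule out carryover.

Should you lose a baseline sample, use the estimate from step 6. Remaking the digest is a less reliable alternative. With neither available, report final concentrations, say that carryover and production are inseparable, and leave the foods unranked.

The evidence for carryover is narrow and comes from concentrated powder digests, so let your own measurements show how much it matters. If starting differences prove negligible beside the effects you care about, subtracting endpoints is adequate.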